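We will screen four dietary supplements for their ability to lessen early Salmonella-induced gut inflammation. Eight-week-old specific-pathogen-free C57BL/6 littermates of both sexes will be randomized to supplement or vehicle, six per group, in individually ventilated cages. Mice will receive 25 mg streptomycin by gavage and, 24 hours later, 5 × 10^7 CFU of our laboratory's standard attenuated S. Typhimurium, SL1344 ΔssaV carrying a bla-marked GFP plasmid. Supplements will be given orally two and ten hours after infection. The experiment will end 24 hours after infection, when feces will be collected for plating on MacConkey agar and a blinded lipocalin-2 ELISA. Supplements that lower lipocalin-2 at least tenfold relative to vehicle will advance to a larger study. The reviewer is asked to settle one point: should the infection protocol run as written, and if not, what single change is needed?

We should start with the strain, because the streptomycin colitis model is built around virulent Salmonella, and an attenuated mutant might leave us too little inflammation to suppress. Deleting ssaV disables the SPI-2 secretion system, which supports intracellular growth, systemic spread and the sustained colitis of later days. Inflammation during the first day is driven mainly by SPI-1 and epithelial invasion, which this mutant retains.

Does having that machinery guarantee that enough bacteria use it in time? SPI-1 expression responds to conditions in the gut, and we alter those conditions with the pretreatment. SL1344 resists streptomycin and should grow well, but the surviving flora could still influence how quickly disease begins.

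That only makes the antibiotic a possible influence. It doesn't tell us that the standard one will fall short, or which would be better. Those answers come only from experiment, and the data so far are few. Streptomycin can leave mice heavily colonized by a SPI-2 mutant yet barely inflamed at 24 hours, whereas ampicillin gives much more reliable early colitis, with lipocalin-2 around two orders of magnitude higher. The trigger is unknown, and we shouldn't expect the same gap in every colony. With barely inflamed controls, though, none of our supplements could show a tenfold benefit.

Our single change should be to give 20 mg ampicillin by gavage in place of streptomycin, still 24 hours before infection. Our strain already resists it through the bla plasmid, which we can confirm by plating the inoculum on ampicillin. A few vehicle mice run first will show whether day-one lipocalin-2 reaches the thousands of nanograms per gram that would give the screen room to work.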